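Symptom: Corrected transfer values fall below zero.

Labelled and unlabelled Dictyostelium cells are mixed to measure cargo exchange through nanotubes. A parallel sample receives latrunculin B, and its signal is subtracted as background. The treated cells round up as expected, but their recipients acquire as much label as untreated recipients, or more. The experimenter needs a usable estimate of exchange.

Remedy: Repeat the background sample with 50 µM cytochalasin D. Your present blank probably contains extra nanotubes, because 10 µM latrunculin B multiplies them about 25-fold in Dictyostelium, perhaps with microtubules as support. They also form in 5 µM latrunculin A, and rounding does not show that they have gone.

Evidence is limited, so inspect live cells with the drugs present. Latrunculin B should give many tubes, while cytochalasin, alone or combined with it, should give essentially none. Then report vehicle minus cytochalasin as cytochalasin-sensitive transfer, since engulfment and motility may also decline.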